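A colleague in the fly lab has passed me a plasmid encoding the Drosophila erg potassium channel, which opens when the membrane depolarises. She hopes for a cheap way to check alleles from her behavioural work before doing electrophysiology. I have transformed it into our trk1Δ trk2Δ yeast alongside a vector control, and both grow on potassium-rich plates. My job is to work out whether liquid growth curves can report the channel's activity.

I must first find where the vector control begins to grow, and look for rescue just beneath that potassium level. A depolarisation-activated channel is likely to open rarely at yeast's very negative voltage. The standard 1 mM or less could therefore hide real activity. Its human relative hERG rescues at around 5–10 mM KCl, but reports are mixed even for hERG, so I need to test the fly protein directly.

After pregrowth in 100 mM KCl and a thorough wash, both strains will go into inducing assay medium at OD 0.05, buffered to pH 6.0 without potassium. The series will be 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, read over four to five days at room temperature. I will compare slopes of ln(blank-corrected OD) against time and adopt the concentration with the best repeatable channel advantage over a nearly flat vector. If one exists, her alleles can be scored there against both controls and a known dead allele, with 100 mM wells to reveal sick strains.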